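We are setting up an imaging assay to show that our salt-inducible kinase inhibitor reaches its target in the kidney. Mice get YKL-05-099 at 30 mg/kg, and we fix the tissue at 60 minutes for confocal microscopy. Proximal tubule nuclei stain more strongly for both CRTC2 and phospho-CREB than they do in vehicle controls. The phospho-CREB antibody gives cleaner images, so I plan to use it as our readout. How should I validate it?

Those bright nuclei may be reporting parathyroid hormone (PTH), which this drug can elevate and which triggers CREB phosphorylation. That elevation is not universally observed, so test for it: collect serum across 0.5 to 24 hours, covering your fixation time and hour three.

Then stain kidneys after matched vehicles, PTH at several early times, and both your drug and a chemically distinct inhibitor that leaves PTH level. If the latter moves CRTC2 into nuclei but phospho-CREB follows PTH, use CRTC2 as your readout. Confirm the attribution with PTH receptor blockade.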